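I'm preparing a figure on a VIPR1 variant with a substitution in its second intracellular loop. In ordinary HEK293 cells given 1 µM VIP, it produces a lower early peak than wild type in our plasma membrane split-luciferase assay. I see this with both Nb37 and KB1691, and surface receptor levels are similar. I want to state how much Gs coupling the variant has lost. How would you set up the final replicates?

Your variant may have lost Gq/11 coupling, Gs coupling or some of each. VIPR1 engages both families at the surface, and both sensors carry a short-lived Gq/11-dependent signal that affects the early peak. Their agreement therefore cannot settle the matter.

1. For each receptor and sensor, treat half the cells with the Gq/11 blocker YM-254890 at 1 µM and half with matched 0.1% DMSO.
2. Hold them for 30 minutes at 37°C in assay buffer with 5 µM coelenterazine-h. The blocker must stay in through the last reading.
3. Collect a 5-minute baseline, add VIP or vehicle to each group, and follow for 30 minutes.
4. Convert each well to fold over baseline, then subtract the mean of vehicle wells given the same pretreatment.

Examine the full traces, then calculate fractional Gs signal loss as 1 − (variant area ÷ wild-type area), using only blocked cells. If the deficit persists, it supports your Gs claim. If it appears only in DMSO, it points toward weaker Gq/11 coupling, which you can test independently with p63RhoGEF recruitment.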